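Dear student,

A total overstates the thing it is named after whenever something else feeds into it. Consider the microbiologists who extract magnetic particles from bacteria and judge their yield by total iron. Unbroken cells follow the magnet too. A poorer extraction can therefore look richer, probably because those cells bring along unreleased particles and other iron. The assay can be flawless while the label on its result is wrong.

That brings me to your project.

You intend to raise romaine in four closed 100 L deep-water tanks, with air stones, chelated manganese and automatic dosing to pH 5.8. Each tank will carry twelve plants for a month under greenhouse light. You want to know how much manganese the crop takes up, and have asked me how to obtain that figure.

The easiest figure, supply minus leftovers, also pools contributions that it cannot tell apart. Manganese in your lettuce corresponds to the freed particles, and manganese lost elsewhere to the iron in whole cells. Count both, and your romaine looks hungrier than it is.

In some systems the extra is nil, while in others it exceeds half of the depletion, despite chelation, your chosen pH and good balances for other elements. Here the comparison weakens. The microbiologist can break the remaining cells and purify again, but we don't know what removes the manganese, so you have no sure way to stop it.

Measure the crop itself. At harvest, divide it into roots, mature leaves and young leaves, dry and weigh each portion, and have each analyzed. Uptake is the sum of dry mass times concentration. Resist assigning a shortfall to the roots, which can hold little even when the gap is large. Until you have tissue results, call depletion an upper limit, and don't trim it by someone else's percentage.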